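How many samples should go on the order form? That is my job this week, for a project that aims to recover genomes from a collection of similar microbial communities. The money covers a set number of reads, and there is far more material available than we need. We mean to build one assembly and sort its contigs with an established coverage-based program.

I'm tempted to include everything, but thinner slices of one budget make CONCOCT, MaxBin and MetaBAT less accurate in simulations. A multinomial mixture fitted to raw counts moves the opposite way, given species that vary differently across samples, so that is my option for many shallow libraries. For those three programs, I want fewer, deeper libraries with one coverage column each. Experience is uneven across labs, so I'll run mock reads at several splits through our program. Unless that points elsewhere, I'll order 10–20 contrasting samples.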